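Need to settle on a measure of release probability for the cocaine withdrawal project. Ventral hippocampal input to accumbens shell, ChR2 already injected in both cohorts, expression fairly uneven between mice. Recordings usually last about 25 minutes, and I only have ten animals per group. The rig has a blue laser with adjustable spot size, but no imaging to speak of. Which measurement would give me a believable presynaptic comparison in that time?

Use the paired-pulse ratio, evoked with a small laser spot on axons away from the recorded cell. It fits your recording time and depends much less on expression than amplitude does. Avoid illuminating the terminals directly, which can inflate release and mask a difference.

1. Hold at -70 mV with a cesium internal containing QX-314, and add 100 µM picrotoxin. Allow five minutes to settle.
2. Place the spot a few hundred micrometers toward the incoming fibers. Adjust 0.5 to 1 ms pulses to give 100 to 200 pA.
3. Collect 25 pairs each at 50 and 100 ms intervals, one every 15 seconds, which takes about 13 minutes. ChR2 follows shorter intervals poorly.
4. Divide the mean second EPSC by the mean first, since averaging individual ratios biases the result upward. Reject cells whose access changes by over 20%.
5. Record three or four cells per mouse, blind to treatment, and analyze by animal.

A lower ratio suggests higher release probability. Check that it doesn't track the laser power needed, which would suggest an expression artifact. In a few cells, confirm that TTX abolishes responses and that lowering calcium raises the ratio.

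The first EPSCs also give you 1/CV² as supporting evidence, though it depends on fiber number. Variance-mean analysis across calcium concentrations gives absolute probability, but needs longer recordings.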